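What else leaves a sample when we remove an impurity? Soil minerals separated in a dense salt solution are commonly rinsed before their carbon is measured. The rinses take organic carbon along with the salt, and take more from some soils than others, distorting both totals and comparisons.

A biologist clearing debris from a detergent-free worm homogenate faces a related difficulty. Membranes sediment too, carrying their proteins, so the remaining liquid understates what the animals contained. In each case, the property used to remove the nuisance also belongs to part of the target.

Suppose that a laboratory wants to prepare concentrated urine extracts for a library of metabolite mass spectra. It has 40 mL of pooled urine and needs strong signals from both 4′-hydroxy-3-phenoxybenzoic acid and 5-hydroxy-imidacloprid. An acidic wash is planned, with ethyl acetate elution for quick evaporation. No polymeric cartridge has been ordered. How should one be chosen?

Concentrating by adsorption also creates discards, and each target divides differently between those and the product. The effluent, wash and spent sorbent correspond to the rinse water and pellet. A poor choice could consume the pool and leave one metabolite too faint for a useful spectrum. Unlike soil rinsing, this step cannot simply be dropped, because it supplies the enrichment.

Which compound suffers has to be learned by measurement. With these solvents, Oasis HLB loses around nine-tenths of the phenolic acid while recovering the polar neutral 5-hydroxy-imidacloprid fully. Bond Elut Plexa does approximately the reverse. These are rough guides, and the mechanism is unsettled.

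Order both, and test them on expendable urine, with blanks and triplicates spiked before and after extraction. Percentage recovery is 100 times the pre-extraction spike area divided by the post-extraction spike area. If neither suits both compounds, test a methanolic eluent or split the pool between sorbents. Decide this before fixing spike levels or committing the 40 mL.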